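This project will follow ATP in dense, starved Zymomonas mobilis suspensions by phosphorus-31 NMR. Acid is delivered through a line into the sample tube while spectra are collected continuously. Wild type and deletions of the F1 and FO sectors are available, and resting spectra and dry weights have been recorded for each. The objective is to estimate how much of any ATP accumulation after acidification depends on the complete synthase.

Design. Every starved batch of each of the three strains will supply matched acid, mock and 5 mM glucose runs. Preparation will be staggered to equalize starvation time.

Outcome. Calibrated signals will be expressed as ATP per dry weight, with fold changes also reported. The response R will be the change from baseline in a treated sample minus the change in its mock over the same interval.

Eligibility of controls. Glucose spectra will be assessed before acid spectra. A deletion will serve as background only if its glucose response is comparable to wild type. An unchanging ATP peak alone is insufficient, since starved cells without F1 can also be deficient in substrate-level phosphorylation. Conversely, cells without FO can ferment normally and still accumulate ATP after acid. These effects are poorly characterized, so neither strain is designated in advance.

Estimation. For each eligible deletion, R(wild type) − R(deletion) after acid will be the provisional estimate. Any accumulation in that deletion will be listed as being of unknown origin. Should neither be eligible, we will present the time courses without apportioning the ATP.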